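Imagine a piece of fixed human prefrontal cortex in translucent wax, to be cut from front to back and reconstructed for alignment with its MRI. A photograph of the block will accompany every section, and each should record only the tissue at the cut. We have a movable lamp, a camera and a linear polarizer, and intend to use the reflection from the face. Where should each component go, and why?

The wax is translucent, so an ordinary photograph mixes the cut plane with tissue below it. Surface reflection offers a way to separate them. At Brewster's angle that reflection is s-polarized, and for paraffin the angle is arctan(1.54), about 57° from the normal. This puts lamp and camera on opposite sides at 57°, with the polarizer passing s-polarized light.

But isolating the surface does not guarantee that tissues look different there. Neocortex lit this way has weak contrast and prominent vertical stripes. Raise the lamp a few degrees, still aimed at the block, and contrast improves while gray and white matter reverse their brightness order. I suspect the polarized reflection was overwhelming the tissue's light, although I could as easily be seeing plain glare steered aside.

The original requirement supplies the upper limit. More offset can clear the stripes but bring buried tissue back, which you can check at an edge sloping under the wax.

Therefore leave camera and polarizer fixed, take the smallest rise that makes the anatomy clear, and hold it, residual stripes included.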